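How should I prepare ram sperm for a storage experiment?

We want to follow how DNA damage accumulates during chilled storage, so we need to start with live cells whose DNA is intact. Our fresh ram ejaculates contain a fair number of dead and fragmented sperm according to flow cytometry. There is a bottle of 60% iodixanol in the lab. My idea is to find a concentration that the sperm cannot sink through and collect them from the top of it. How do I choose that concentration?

The concentration that stops nearly all sperm gives you a cushion, and it will hold the damaged cells too. You also need a lighter layer that lets those cells sink while intact ones float.

In stallions, the cushion is 40% iodixanol, but the separation happens at about 30% (1.163 g/ml). Semen is loaded at 30% between 40% and 20%, and good sperm collect at the 20%/30% interface. Even those values rest on limited evidence, so calibrate your own for rams.

1. Dilute your stock with isotonic buffer to cover 20–60%. The stock volume is the final volume multiplied by the target percentage, divided by 60.
2. Spin extended semen over each single layer, starting with 1,000 × g for 20 minutes at room temperature. Count the sperm that pass through. Your cushion is the lowest concentration at which passage levels off.
3. Test lighter layers, measuring fragmentation, viability, motility and morphology above and below each. Find the concentration that holds up intact sperm while letting dead and fragmented ones through. This choice matters most.
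4. Find a still lighter concentration that good sperm sink through, but which holds back any light, malformed cells. This becomes the top layer.
5. Mix extended semen with stock to reach the concentration from step 3. Stack 2 ml each of cushion, semen mixture and top layer in a 15 ml tube, and spin as before.
6. Remove the surface material and collect the band directly beneath the top layer. Leave the one on the cushion.
7. On a practice ejaculate, repeat the four assays on every band and the input. Work out yield as band volume times concentration over total sperm loaded.

Damage should accumulate in the bottom band. If no concentration divides intact from damaged cells, density may not be a useful way to select your rams' sperm.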